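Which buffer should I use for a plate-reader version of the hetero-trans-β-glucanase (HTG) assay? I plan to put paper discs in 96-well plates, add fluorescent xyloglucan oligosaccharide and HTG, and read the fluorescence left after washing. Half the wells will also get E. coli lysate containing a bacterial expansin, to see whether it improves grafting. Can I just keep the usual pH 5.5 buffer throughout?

Using only pH 5.5 could hide a working expansin. In radiolabel assays, *Bacillus subtilis* EXLX1 lysate boosts *Equisetum* HTG most at pH 4.5, moderately at 6–6.8, and barely, if at all, at 5.5. Since your fluorescent format differs, check it with triplicate wells of expansin lysate, matched empty-vector lysate and buffer at pH 4.5, 5.5 and 6. Put bovine serum albumin in every well to control for general protein effects. Subtract inactive-HTG blanks, read all washed discs in one buffer, and keep the reaction pH at which expansin most clearly outperforms the empty-vector lysate.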